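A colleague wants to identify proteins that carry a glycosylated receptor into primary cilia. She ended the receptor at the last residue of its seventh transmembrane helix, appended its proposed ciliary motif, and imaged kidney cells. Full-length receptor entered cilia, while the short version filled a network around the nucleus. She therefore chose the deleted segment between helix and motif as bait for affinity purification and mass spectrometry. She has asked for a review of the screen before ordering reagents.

The choice of bait assumes that the deleted segment recruits something essential. However, the deletion may also have taken away a lysine or arginine that helps position the last helix. That loss alone can hold a receptor in the endoplasmic reticulum (ER), and the screen would then be seeking a partner that need not exist.

She should first map the helix boundary and check whether the nearest cytoplasmic basic residues were lost. If they survived, other folding or export faults need attention. If they were lost, her priority is to compare the naked truncation with versions carrying the motif, the native basic residue, or both. Escape that requires both would point to a motif masked by the junction. A neutral replacement for that residue will distinguish charge from added length. Helix 8 and any lipid anchor should be restored separately.

Each construct needs a small amino-terminal tag, since a fluorescent protein on the cut end could conceal the defect. She should calculate ciliary signal over whole-cell signal, both corrected for background, and average per independent culture. Full-length, untargeted and ER-resident proteins provide the scale. Exceeding the ER reference supports escape, but specific targeting requires exceeding the untargeted one.

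She should then confirm exit by endoglycosidase H resistance alongside a fully deglycosylated PNGase F sample, because images can confuse ER with nearby plasma membrane. Finally, she should repeat the constructs and references in cells lacking the native receptor, where much of an apparent rescue may disappear.

This explanation rests on incomplete rescue in a single receptor, and the anchoring mechanism is inferred, so her own constructs must decide. If residue plus motif restores targeting, that combination is the better bait. If it restores only export, the larger segment remains a candidate. The present images do not justify ordering the screen.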